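How can a model fit well and still mislead you? Consider calibrating a voltage-sensitive dye by bathing cells in increasing potassium. You calculate each voltage from assumed ion permeabilities. Overstate those for sodium and chloride, and the voltage range shrinks, so the dye looks too sensitive and later responses are underestimated.

Or press a tiny probe against an artery's lining to measure its sugary coat. Tell the software that a coat exists everywhere, and on bare patches it obligingly finds a short one over a stiff cell. Missing coat gets reported as thinner coat. Each time, we decided something beforehand, and the fit bent everything else to agree.

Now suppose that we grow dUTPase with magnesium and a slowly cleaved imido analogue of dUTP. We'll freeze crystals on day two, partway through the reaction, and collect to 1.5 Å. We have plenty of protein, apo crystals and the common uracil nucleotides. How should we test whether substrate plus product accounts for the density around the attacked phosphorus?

What we must decide beforehand is how product sits. That is our permeability, our presumed coat. You might soak in dUMP, or crystallize with rapidly cleaved dUTP, but in at least one dUTPase both give a relaxed phosphate. No analogy could tell you that product formed slowly in the crystal can stay as inversion left it, even with no ordered metal or leaving group. Impose the relaxed pose, and its new oxygen goes unexplained, tempting you to build a five-coordinate intermediate.

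So let the same analogue co-crystals make your reference. Leave some for more than four days, adding no analogue, and collect several ages. Check that omit maps have lost the β- and γ-phosphates, then build the remaining phosphate from its density. Finally, refine substrate at q and this product at 1 − q, both tetrahedral, taking q from the leaving group.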